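A treatment pushed hard enough damages the cells that an assay relies on, and the damage is easily reported as biology.

Neuroscientists meet this when a vector makes a nerve pathway produce a toxic protein. The protein appears in downstream neurons, apparently having spread. Yet the dying terminals may have released vector, letting those neurons make their own. A harmless control vector cannot reveal this, because it leaves the terminals intact.

Diabetes researchers meet it with streptozotocin, which selectively kills insulin-producing cells in cultured mouse islets. At a modestly higher dose, nearly all the neighbouring cells die too, for reasons still unresolved. In both cases, an interpretation that suits a mild exposure fails at a harsher one.

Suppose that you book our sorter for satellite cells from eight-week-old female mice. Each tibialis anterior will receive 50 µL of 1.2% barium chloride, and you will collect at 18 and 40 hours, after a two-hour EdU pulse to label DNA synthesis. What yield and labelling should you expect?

Barium is aimed at fibres, as streptozotocin is aimed at one islet cell type, and you are counting on the neighbours being spared. Unlike the nerve experiment, yours stands to lose signal. Expect few cells and late labelling, which could be misreported as naturally slow activation.

An uninjured muscle yields roughly 7,000 satellite cells. Even 10 µL removes about half by 18 hours, while 50 µL kills substantially more and delays division. Proliferation is similar by day four, so the larger volume suits regeneration studies despite distorting early ones.

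Please use 10 µL, measured with a microsyringe, and initially allow for 1,800 cells per muscle at 18 hours. Bring uninjured controls, confirm the loss with Pax7 staining on sections, and report absolute counts beside EdU percentages.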